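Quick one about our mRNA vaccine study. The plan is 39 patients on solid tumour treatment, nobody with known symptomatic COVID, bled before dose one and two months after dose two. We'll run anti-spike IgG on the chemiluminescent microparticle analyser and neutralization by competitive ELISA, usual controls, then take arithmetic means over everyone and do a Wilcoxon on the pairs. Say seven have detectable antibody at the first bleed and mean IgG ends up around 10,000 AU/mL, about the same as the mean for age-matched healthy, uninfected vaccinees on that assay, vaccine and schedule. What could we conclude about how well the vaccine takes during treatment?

The seven with antibody before dose one were most likely infected without knowing it, and your healthy comparators were uninfected. That matters, because vaccination after infection commonly gives titres several times higher, and an arithmetic mean is easily pulled up by a few large values.

Could seven people shift it enough? A mean of 10,000 across 39 patients is a total of 390,000. If those seven average 30,000 to 40,000 AU/mL, as a rough illustration, the other 32 average only about 5,600 to 3,400. The Wilcoxon won't reveal this, since it only tells you that levels rose, and the pooled neutralization result has the same mixture in it.

Split the analysis by baseline serostatus, adding anti-nucleocapsid at both bleeds if you can. Then compare the uninfected patients with the healthy group on seroconversion rate, geometric mean titre and neutralization, and report the seven separately.

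From the pooled mean, you can't conclude that the vaccine takes normally during treatment. Your previously uninfected patients are probably responding less well than healthy people, possibly by half or more.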